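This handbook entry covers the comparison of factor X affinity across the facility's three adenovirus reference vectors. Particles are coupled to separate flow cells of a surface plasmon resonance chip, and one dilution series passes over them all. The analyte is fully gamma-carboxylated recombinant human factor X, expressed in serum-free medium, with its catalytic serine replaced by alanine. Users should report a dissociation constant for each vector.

1. Check the protein's origin. Factor X from plasma can contain active Xa, which distorts measurements on some adenovirus types and calls for GGACK inhibition followed by dialysis. This recombinant protein has no plasma source and would lack a working active site even if cleaved, so proceed without inhibitor.
2. Exchange it into 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4, because binding requires calcium. Measure its concentration, then add 0.1% bovine serum albumin and 0.05% polysorbate 20 to limit sticking. Use the same mixture as running buffer.
3. Couple the lowest usable amount of particles to reduce mass transport effects.
4. Inject at least four concentrations bracketing the expected KD at 50 µL/min. Duplicate one to check surface stability.
5. Regenerate for two minutes with 3 mM EDTA replacing the divalent cations, which releases factor X. Re-equilibrate for one minute.
6. Subtract reference and blank signals to remove background, then fit globally to a 1:1 model. Report KD = koff/kon only where the model describes the curves.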